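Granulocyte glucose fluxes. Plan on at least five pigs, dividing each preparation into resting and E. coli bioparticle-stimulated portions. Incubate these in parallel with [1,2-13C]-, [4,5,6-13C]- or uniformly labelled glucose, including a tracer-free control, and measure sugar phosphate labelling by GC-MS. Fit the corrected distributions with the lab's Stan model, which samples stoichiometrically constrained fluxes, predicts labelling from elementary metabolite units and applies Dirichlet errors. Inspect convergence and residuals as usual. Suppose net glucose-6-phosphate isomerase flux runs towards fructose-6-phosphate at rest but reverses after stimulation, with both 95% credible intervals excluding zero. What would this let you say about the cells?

I first ask what a reversal requires. The isomerase exchanges rapidly in both directions, so its net flux is inferred largely from the balance around glucose-6-phosphate. It turns negative when the oxidative pentose phosphate pathway consumes more than glucose and glycogen supply, with the shortfall returned through fructose-6-phosphate. That is plausible in granulocytes, whose oxidative burst demands a great deal of NADPH.

Could the custom model manufacture this? Good convergence would not expose a wrong atom mapping or a restrictive prior, and Dirichlet errors could make the intervals too narrow. But the error would have to flip the sign in stimulated cells while fitting three complementary tracers. Recycling leaves a substantial signature, because [1,2-13C]glucose loses its first carbon and returns as rearranged hexose phosphate, while the other tracers constrain triose exchange and dilution. A mistake that large should show in the residuals, and nothing here suggests one. Recovering known fluxes from simulated data is a reasonable check on the precision.

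Then I wonder what the particles do besides stimulating. They bring unlabelled bacterial material, and activated cells also mobilise their own glycogen. Killed bacteria should contribute little free sugar phosphate, whereas glycogen could contribute appreciably. However, uniformly labelled glucose reveals that dilution, and unlabelled carbon alone cannot create the rearranged labelling of recycling. Provided the model allows an unlabelled input, I would not expect a false reversal.

I would conclude that stimulation shifts these cells from net glycolytic use of glucose-6-phosphate to a cyclic pentose phosphate pathway, in which pentose carbon returns to glucose-6-phosphate for further oxidation. This raises the NADPH yield per glucose, consistent with fuelling the burst. It is a model-based population average over the incubation, and it does not mean that lower glycolysis stops, that the cells export glucose, or that NADPH use by the oxidase has been measured.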